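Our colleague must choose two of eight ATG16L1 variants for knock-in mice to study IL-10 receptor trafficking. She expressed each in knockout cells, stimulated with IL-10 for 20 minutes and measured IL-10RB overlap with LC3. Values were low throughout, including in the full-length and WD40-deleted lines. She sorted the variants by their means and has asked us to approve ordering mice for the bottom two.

Hold the order. With the two controls indistinguishable, the bottom of this list may be noise. Low values are expected after ligand alone, probably because IL-10RB passes through LC3 compartments too quickly to be caught there.

She should repeat the measurement after bafilomycin A1, which brings out both the overlap and its reliance on WD40. The drug's ability to stop another WD40-dependent process, V-ATPase-driven LC3 lipidation, is no reason to omit it here.

Begin with the controls at matched LC3B expression. Try 75–100 nM for one to two hours, followed by 30 minutes of 50 ng/ml IL-10 with the drug still present. Check background with a drug-only sample and a channel shift. Once the controls separate, apply that schedule to all eight variants.

Calculate the LC3-positive share of receptor vesicles per cell, list vesicle totals alongside, and normalise as (variant − deletion)/(full-length − deletion). Variants reproducibly near zero are the candidates for mice. Sensitivity to mild defects has not been established, so small differences in rank should not decide the purchase.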